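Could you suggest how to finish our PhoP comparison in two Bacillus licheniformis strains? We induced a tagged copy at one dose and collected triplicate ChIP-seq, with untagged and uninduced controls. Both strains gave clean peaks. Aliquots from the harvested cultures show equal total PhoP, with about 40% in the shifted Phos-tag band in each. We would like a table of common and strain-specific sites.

A response regulator's peaks often depend on phosphorylation as well as abundance. When phosphorylation differs, either strain can lose sites, which justifies running both at two doses. Your strains match on both measures, so proceed with your single dose.

Apply the same cutoffs, such as enrichment above four and an irreproducible discovery rate below 0.05. Compare enrichment at each site, distinguishing promoters from other locations. Recheck absences at a looser cutoff, then inspect the underlying DNA. Experience differs between labs, so confirm your key differences by ChIP-qPCR.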